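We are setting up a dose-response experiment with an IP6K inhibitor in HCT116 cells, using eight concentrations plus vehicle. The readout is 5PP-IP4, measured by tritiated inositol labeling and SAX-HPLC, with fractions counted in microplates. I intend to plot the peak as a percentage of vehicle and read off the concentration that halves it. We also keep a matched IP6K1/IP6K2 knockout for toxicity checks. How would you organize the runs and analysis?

Put that knockout in every labeling, because it defines complete inhibition. Even when the vehicle peak is largely IP6K-dependent, unidentified co-eluting material can keep it from reaching zero. Halving the raw peak would then require more than half inhibition, making your compound look weaker.

First establish that the knockout has no detectable IP6K3, IP7 or IP8. Next, inject standards for 5PP-IP4 and I(2,3,4,5,6)P5, and adjust the volume per well until they are resolved. The latter elutes earlier, together with its enantiomer, and can increase when IP6K activity is lost. Including those wells would flatten your curve.

Normalize the 5PP-IP4 wells to lipid counts and calculate:

Percent inhibition = 100 × (vehicle − treated) / (vehicle − knockout).

Fit these values against concentration in at least three independent experiments. A plateau at the knockout level is consistent with full inhibition.

This assumes that neither drug nor knockout changes the co-eluting material. Support for the pattern is narrow, and brief inhibition may differ from gene loss, so check that IP7 also falls across your doses.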